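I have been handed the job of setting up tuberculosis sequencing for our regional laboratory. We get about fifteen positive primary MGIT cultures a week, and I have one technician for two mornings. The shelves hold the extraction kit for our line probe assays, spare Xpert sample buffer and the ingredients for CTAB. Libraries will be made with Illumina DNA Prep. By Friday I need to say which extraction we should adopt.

A hasty recommendation would wrongly strike out our line probe kit, GenoLyse, because alkali separates strands and tagmentation needs them paired. That would commit us to over eight hours of CTAB work. Once purified, GenoLyse extracts can give comparable sequence, although the reason enough usable DNA remains is unsettled.

I will take heat-inactivated cells through saline washing, DNase and kit lysis, lengthening the 95°C step to ten minutes. Then I will spin at 21,000 × g for ten minutes and precipitate 190 µL of supernatant with 19 µL of 3 M sodium acetate and 1 mL of cold absolute ethanol. That needs an hour at −20°C and ten minutes of spinning at 4°C. I will rinse with 70% ethanol, dry, redissolve in 20 µL of water and purify with 20 µL of AMPure XP beads.

I cannot generalise to Xpert buffer, whose extracts can look plentiful and still make no library. A mycobacterial PCR of about 600 bp will be my early warning. Since the supporting evidence is slight, I will check libraries, mapping and depth against CTAB on individual cultures, including sparse ones.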